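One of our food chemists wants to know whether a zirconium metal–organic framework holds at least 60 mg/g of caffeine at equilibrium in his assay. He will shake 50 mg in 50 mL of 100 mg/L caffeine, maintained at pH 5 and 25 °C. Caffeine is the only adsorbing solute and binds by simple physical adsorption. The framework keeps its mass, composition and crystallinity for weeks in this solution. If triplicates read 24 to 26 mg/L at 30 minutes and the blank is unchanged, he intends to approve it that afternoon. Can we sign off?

The telling detail is that this framework stays intact in the very solution used for the assay. Short tests become suspect when the solid or its solution changes along the way. ZIF-8 in copper chloride, for instance, can load up rapidly and then release part of the metal, leaving an early reading above equilibrium. That outcome is not consistent across labs, so a solid that might transform calls for its own check with early and late samples.

Here the solid is stable, a single solute binds by simple adsorption, and both pH and temperature are held constant. Uptake on fresh powder rises toward its final value, which makes the early reading a true minimum. His usual procedure is enough.

1. He should weigh 50 mg of dry framework into each of three vials and add 50 mL of caffeine solution. A fourth vial should receive solution only.
2. He should shake all four for 30 minutes at the controlled pH and temperature, then filter them in the same way.
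3. He should measure caffeine against standards and confirm that the blank still reads 100 mg/L, so that losses to the glass or filter aren't credited to the framework.
4. He should multiply the drop in concentration by the volume and divide by the sorbent mass. A mean of 25 mg/L would give (100 − 25) × 0.050/0.050 = 75 mg/g.
5. He should compare the poorest replicate with the requirement. At 26 mg/L it would give 74 mg/g, which clears 60 mg/g by far more than the scatter.

A result below the requirement would have left the question open, since adsorption might still be under way. An exact equilibrium value would also need a plateau, but he only needs to clear a threshold. If the readings fall as supposed, sign off and record about 75 mg/g at 30 minutes as a lower bound.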